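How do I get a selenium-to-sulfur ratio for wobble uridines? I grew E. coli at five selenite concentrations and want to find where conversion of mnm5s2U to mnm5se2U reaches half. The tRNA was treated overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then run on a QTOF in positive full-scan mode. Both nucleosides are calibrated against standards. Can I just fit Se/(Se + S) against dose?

First check both totals. This digestion can release each nucleoside partly as an unidentified product 154 Da heavier, even when little dinucleotide survives, and the losses need not cancel. Search all retention times at m/z 458.1 and 506.0 (±0.2), plus 610.121 and 658.066 for the dinucleotides. Confirm hits using isotopes, base fragments and an enzyme-only blank. For each modification, sum area/response factor over all three forms before fitting. Assuming equal responses makes your midpoint semiquantitative. The product's abundance is not established, so check that the totals stay constant when you vary digestion.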